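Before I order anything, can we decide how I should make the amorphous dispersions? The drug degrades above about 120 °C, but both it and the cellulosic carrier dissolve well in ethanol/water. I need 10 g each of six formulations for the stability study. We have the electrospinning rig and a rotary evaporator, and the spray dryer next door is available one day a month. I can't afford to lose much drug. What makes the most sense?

I'd use the rotary evaporator, provided a small trial comes out amorphous, and book the next spray dryer day as a fallback. Evaporation should recover around 90% and make all six batches within a week. Single-needle electrospinning typically gives 0.1 to 0.3 g/h, so 60 g would take hundreds of hours at ordinary feed rates.

The main risk is that ethanol leaves first, letting the drug crystallize in the wetter residue. Try 0.5 to 1 g of your highest drug loading first:

- Dissolve at 5 to 10% solids, using the most ethanol-rich mixture that dissolves both components.
- Evaporate quickly at 50 to 60 °C in an oversized flask with a bump trap, lowering the pressure as fast as foaming allows.
- Vacuum dry at 40 °C for 24 to 48 hours, then grind and sieve. Cellulosic films are tough, so you may need to mill with liquid nitrogen. Let the powder warm up sealed to avoid condensation.
- Check for an amorphous halo by powder X-ray diffraction and no crystals under polarized light. DSC helps if the glass transition falls below your degradation limit, and HPLC will confirm the drug survived.

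If it passes, make about 11 g of each in a 1 or 2 L flask. Recheck the first full batch before committing more drug, because thicker films dry more slowly. A batch that crystallizes can be redissolved.

If it fails or won't grind, spray dry. That is also the better choice if the study must represent a future spray-dried product. Start around 5% solids, 5 mL/min and a 90 to 100 °C inlet, aiming for a 45 to 55 °C outlet, and confirm that the dryer can run ethanol under nitrogen. Expect 50 to 80% recovery, and tune the settings on plain polymer first.

If your carrier is low-viscosity ethyl cellulose, your rig is another fallback. At 20% in 8:2 ethanol/water by weight, the jet is unstable at intermediate feeds but can steady at 100 to 150 mL/h, making a batch in under an hour. Drug may change that, and a fifth or so can be lost to the walls, so try a blank in the fume hood, then check recovery and crystallinity on a small loaded batch.

Whichever you choose, use the same method and sieve fraction for all six and measure their starting moisture, since those differences can distort the stability ranking.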